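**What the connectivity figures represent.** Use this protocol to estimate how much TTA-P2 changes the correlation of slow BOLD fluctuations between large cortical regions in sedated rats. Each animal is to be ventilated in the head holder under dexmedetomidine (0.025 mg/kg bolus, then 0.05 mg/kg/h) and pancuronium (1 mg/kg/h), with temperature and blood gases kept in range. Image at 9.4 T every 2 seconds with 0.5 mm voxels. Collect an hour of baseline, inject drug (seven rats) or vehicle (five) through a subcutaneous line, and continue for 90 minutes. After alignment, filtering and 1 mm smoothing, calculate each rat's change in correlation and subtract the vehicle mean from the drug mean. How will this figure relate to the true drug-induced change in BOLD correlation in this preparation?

Head movement is the first thing I would consider, since a shift can change many voxels together and inflate correlations. To bias your figure, it would have to be appreciable and change differently after drug than after vehicle. Your rats are sedated, held and continuously paralysed, and the subcutaneous line avoids handling. Residual movement should be a small fraction of a 0.5 mm voxel, which matters little after alignment and averaging over large regions.

The supporting drugs do more than keep the animal still. Dexmedetomidine alters cortical rhythms and vascular tone, while pancuronium can raise heart rate but barely enters the brain. Both groups receive them on the same schedule, so subtracting the vehicle change removes shared drift, along with effects of the solvent and injection. Any interaction between TTA-P2 and the sedative is part of the effect in this preparation. Smoothing adds correlation between neighbouring voxels, but little between large regions, and it is identical before and after injection.

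Your figure should therefore approximate the true drug-induced change in BOLD correlation, in both direction and size, within the sampling uncertainty of seven and five rats. I see no reason to expect a substantial systematic error.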